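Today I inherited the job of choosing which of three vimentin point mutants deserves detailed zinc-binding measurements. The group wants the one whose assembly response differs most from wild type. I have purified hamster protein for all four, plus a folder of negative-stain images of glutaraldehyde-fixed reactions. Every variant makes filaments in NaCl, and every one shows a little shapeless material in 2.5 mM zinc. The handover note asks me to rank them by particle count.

I should base the ranking on zinc reactions assembled on slides and viewed undisturbed by differential interference contrast. Wild type can make massive bundles under these conditions and still give almost bare grids. A mutant that bundles normally and one that cannot bundle might therefore get identical particle counts. Perhaps bundles never stick to the film or leave with the washes, but that remains a guess.

I will adjust each protein to 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Each 5 µL drop goes onto glass and receives 5 µL of either 1 mM or 5 mM ZnCl₂, giving 500 µM or 2.5 mM. Wild type at the higher level is my positive control. I will stir with the tip, lower a coverslip, and allow about 15 minutes at room temperature, guarding against evaporation. Then I can compare fibre abundance over broad fields in replicate reactions before looking closely. Glass and mixing might shape the fibres, so both must stay constant.

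I also need salt-free, 150 mM NaCl and protein-free zinc slides. Blank NaCl slides will not worry me, as those filaments need the electron images I already have.

For an independent measure, I will pellet matching reactions at 100,000 × g for 30 minutes and compare the fractions on a gel.

Three checks will tell me what the fibres are. For protein content, I will label with tenfold molar excess FITC for 15 minutes, desalt, combine 1:4 with unlabelled protein, and assemble for confocal imaging. For zinc, separate unlabelled drops get 1 mM Zinquin acid before covering, with excitation around 360 nm and emission at 450–520 nm. For reversibility, 30 minutes with 1 mM TPEN against 500 µM zinc should disrupt the fibres and weaken that signal.

I will nominate the mutant that departs most reproducibly from wild type, if any does, without claiming anything about filament packing or cells, where free zinc is far lower.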